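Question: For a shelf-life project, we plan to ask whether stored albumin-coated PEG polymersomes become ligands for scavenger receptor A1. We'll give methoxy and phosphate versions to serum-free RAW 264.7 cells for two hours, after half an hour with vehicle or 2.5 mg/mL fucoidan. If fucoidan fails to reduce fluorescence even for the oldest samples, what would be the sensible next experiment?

Best answer: You are defining a pathway by its sensitivity to a single compound. When a compound reaches two processes, the readout merges them under the name of the intended one. Cell biologists run into this with TPEN, which is used to remove zinc but also captures copper, so that copper's effects get labelled as zinc's.

For you, the merged effects would be receptor blockade and an unexplained stimulation of uptake. They pull against each other, so you could declare a stored product unrecognised when the receptor does bind it.

Under your conditions, saturating fucoidan increases uptake of bare polymersomes, including both your surfaces. Your next experiment should measure that increase. Set aside uncoated particles of each chemistry now, store them identically, and run them beside the coated ones, with and without fucoidan, in serum-free medium. Subtract background and compare fucoidan-to-vehicle ratios at each age. If both rise alike, you have no evidence of recognition. If bare uptake rises and coated uptake doesn't, suspect concealed blockade and check it with receptor knockdown.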